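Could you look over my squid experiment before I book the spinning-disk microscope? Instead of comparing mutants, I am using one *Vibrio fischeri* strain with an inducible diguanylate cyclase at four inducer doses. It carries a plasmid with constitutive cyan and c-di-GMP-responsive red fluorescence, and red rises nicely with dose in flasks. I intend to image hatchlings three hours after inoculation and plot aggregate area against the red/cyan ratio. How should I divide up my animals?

Put most of them into a second dose series, using the same strain with constitutive GFP in place of the sensor.

Each increase in c-di-GMP also increases sensor expression, so any side effect can grow along your dose axis. A sensor that behaves in flasks can leave strongly induced cells in small, loose groups in the host. Your curve could flatten or turn downward, with both area and ratio unreliable at the top. Measuring in cyan would not help, because the bacteria themselves would have changed.

1. At every inducer dose, give separate hatchlings matched inocula of the GFP or sensor version, and image both at three hours.
2. Build the size and count curves entirely from GFP animals, including those with no aggregates. Size varies widely, so replicate generously.
3. Compare area, number and compactness between versions at each dose, starting with the strongest red signal. Agreement without inducer cannot validate the other doses.
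4. If they differ, use a constitutive mCherry version to learn which construct is the outlier.
5. At doses that agree, outline aggregates in cyan and calculate (red − red background)/(cyan − cyan background).
6. At doses that disagree, report that c-di-GMP could not be measured reliably in the host. Supply ratios from culture and from seawater under inoculation conditions as indirect evidence.
7. To test dependence on c-di-GMP without the sensor, express a heterologous phosphodiesterase and look for reversal of the induced phenotype against an empty-vector control.

The evidence for this interference is qualitative and limited to one sensor in one strain. Heavy reporter expression is an untested explanation, and no safe threshold is known. Your plasmid may be harmless, and if every dose passes step 3, it can supply both measurements in future.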